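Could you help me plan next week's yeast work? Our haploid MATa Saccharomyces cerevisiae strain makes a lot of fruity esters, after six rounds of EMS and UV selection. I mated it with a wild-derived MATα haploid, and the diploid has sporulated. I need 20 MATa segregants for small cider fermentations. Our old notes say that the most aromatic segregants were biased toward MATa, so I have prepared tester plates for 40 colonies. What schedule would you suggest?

Each colony you type comes from a spore that passed through meiosis, germinated and survived restreaking. Meiosis supplies equal mating types, but the later stages may not preserve them. Six rounds of mutagenesis could have left damage linked to MAT, or rearrangements, and random picking cannot recover dead spores. Your notes describe only aromatic segregants, among which MATa could be enriched while remaining uncommon overall.

Start by measuring the overall frequency, since it matters most. Isolate 50–100 segregants without regard to aroma, including small, late colonies, and type them against both testers. Keep the remaining spores. Call the MATa fraction p. I cannot predict it for your strains, and it may well be one half.

Next, find the smallest n satisfying np − 1.645√(np(1−p)) ≥ 19.5, which gives about 95% assurance of 20. If p were 0.30, you would need 89 isolates in total, whereas 40 would yield about 12. Use the lower confidence limit of p for a cautious budget, and divide by your establishment rate. Afterward, compare the final fraction with your planning value.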